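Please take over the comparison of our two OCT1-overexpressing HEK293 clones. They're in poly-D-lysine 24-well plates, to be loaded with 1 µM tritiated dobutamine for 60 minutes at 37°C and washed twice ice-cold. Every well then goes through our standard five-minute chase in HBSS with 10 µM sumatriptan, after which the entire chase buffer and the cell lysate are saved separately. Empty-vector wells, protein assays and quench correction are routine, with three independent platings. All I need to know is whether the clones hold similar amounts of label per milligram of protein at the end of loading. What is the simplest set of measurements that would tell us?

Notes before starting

The quantity wanted is label in the cells at the end of loading, but the lysate is collected five minutes later, after a chase. Sumatriptan is an OCT1 substrate, so it can exchange with intracellular dobutamine and compete against its reuptake. A clone with more transporter could load more and then lose more. Similar lysate counts could therefore hide a real difference, and unequal ones might only reflect efflux.

Fortunately, everything leaving the cells during the chase goes into buffer that is saved in full. Adding those counts to the lysate recovers what the well held after washing, however fast either clone releases it. That makes a separate no-chase plate or an efflux time course unnecessary.

Could the sum still mislead me? Some label may escape during the washes, but two ice-cold rinses should slow transport enough to keep that small, and a direct harvest would need the same rinses. Poly-D-lysine should keep the HEK293 cells attached. Residual medium and dobutamine stuck to the plate will contribute counts, but the empty-vector wells show the size of that background together with passive uptake.

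Dobutamine is a catechol, so some could oxidize or be methylated over an hour. That would matter if I were asked about intact drug, but the question concerns label, and tritium counts whichever molecule carries it. Likewise, sixty minutes may be well beyond the initial uptake phase, which would spoil a comparison of transport rates but is fine for the amount held at that time. Neither calls for chromatography or kinetics.

I'll count the chase buffer and lysate from each well, convert both to quench-corrected dpm for their full volumes, add them and divide by that well's protein. With empty-vector values alongside, I'll report the ratio between clones and its spread across the three platings. I'm confident this answers the question using only the samples already being collected.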